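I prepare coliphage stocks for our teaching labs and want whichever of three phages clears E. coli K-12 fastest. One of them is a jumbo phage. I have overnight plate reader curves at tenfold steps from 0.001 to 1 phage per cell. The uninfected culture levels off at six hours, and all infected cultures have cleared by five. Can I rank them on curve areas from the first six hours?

Yes, use the conventional virulence index. That cutoff misleads in host range screens when phages lyse after the control plateaus, as certain jumbo phages do. All your cultures cleared before the plateau, so it captures the killing and rewards the speed you want.

At each dose, calculate 1 − (infected area/control area) over 0–6 hours. Plot those values against log10 of the phage-to-cell ratio, and divide the area under that plot by its maximum possible value, which is 3 for your doses. Choose the phage with the highest index.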